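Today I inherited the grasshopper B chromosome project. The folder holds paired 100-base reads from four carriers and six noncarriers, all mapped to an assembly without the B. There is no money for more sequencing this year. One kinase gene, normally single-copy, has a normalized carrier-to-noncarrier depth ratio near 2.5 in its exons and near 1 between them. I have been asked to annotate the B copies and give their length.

I should examine what lies beyond the exon edges before assigning any structure or length. The flat introns suggest retrocopies, but the B could hold whole genes whose introns have changed too much for these reads to map. In that case, summing the exons would badly understate the duplicated length.

I'll search the raw reads for exon-exon junctions found only in carriers. Then I'll gather the clipped ends and unmapped mates of exonic reads and assemble them. Continuation into the next exon would support a retrocopy, whereas continuation into divergent intronic sequence would support a complete duplicate. Merely counting clipped reads won't help, since both structures produce them. The answer should recur across carriers.

These checks follow from the mechanism, but comparison with long reads is the demonstrated route. If we get some, I'll use a genomic alignment to reveal introns and a separate splice-aware one to catch retrocopies it misses.

For now I can report about three extra copies of the exons, from 2 × 2.5 − 2, with either structure possible.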